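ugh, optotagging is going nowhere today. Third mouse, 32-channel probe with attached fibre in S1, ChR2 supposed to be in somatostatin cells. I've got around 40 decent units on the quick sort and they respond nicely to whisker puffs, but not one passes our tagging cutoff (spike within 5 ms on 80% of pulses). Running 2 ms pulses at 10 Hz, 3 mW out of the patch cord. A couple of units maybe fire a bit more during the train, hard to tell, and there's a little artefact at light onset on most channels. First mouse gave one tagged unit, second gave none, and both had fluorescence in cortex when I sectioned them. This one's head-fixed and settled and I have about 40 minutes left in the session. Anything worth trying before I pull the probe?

Yes, try longer pulses. Your 2 ms pulses and strict cutoff could easily miss real SST cells.

1. Spend five minutes on 100 to 200 ms pulses every 2 seconds, some paired with puffs. Driven units are candidates, and suppression of the others suggests ChR2 is working nearby.

2. Spend ten minutes on 5 to 10 ms pulses at 1 to 2 Hz, at roughly 1, 3 and 10 mW, with 100 repeats each. Check your two maybes for consistent latencies under about 10 ms and waveforms matching their spontaneous spikes. Look at raw traces too, since the artefact or overlapping spikes can defeat the sorter.

3. If you get suppression but no tags, move slowly by 100 to 200 µm, towards layer 5 if you're shallow, settle for ten minutes and repeat. You'd only expect a few SST cells among 40 units anyway.

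4. If nothing changes at all, clean and reseat the ferrule connection and retry. If it's still flat, collect your whisker data and finish.

Afterwards, measure output at the fibre tip, since 3 mW at the cord may be much less in the brain, and check that the track actually crosses the expression. Save every trial so you can judge tagging offline against baseline firing.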